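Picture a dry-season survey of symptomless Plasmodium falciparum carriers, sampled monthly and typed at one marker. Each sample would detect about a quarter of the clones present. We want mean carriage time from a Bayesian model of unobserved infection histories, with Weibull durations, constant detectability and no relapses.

With detection probability q, a persisting clone escapes n successive samples with probability (1 − q)ⁿ. Here, three straight misses have roughly a 40% chance, so clearance dates depend heavily on inference.

At low detectability, this model underestimates simulated falciparum durations, as its relapsing counterpart consistently does for single-locus vivax. Therefore simulate your schedule, detectability and fitted shape at your estimated mean and about triple it. Refit with priors unchanged. If both means are recovered, report normally. If they come back short, give your estimate as a probable lower bound.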